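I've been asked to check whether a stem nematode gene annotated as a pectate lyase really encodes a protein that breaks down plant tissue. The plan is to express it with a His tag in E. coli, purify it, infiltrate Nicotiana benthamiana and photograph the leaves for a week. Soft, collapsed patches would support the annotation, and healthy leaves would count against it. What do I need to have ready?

I need a negative result to mean something, and if I simply reach for PBS it won't. There is a nematode pectate lyase that macerates this plant within five hours in pH 3.8 buffer, yet manages only pale yellow lesions after seven days in PBS. If mine is similar, I could end up disputing a correct annotation.

So the pH curve comes first. I'll make 50 mM buffers containing 0.2% polygalacturonic acid and 0.1 mM CaCl2: acetate at pH 3.8, 4.5 and 5.8, Tris at 6.8 and 7.4, and glycine at 8.8, 9.0 and 10.0. Each tube gets 190 µL of that mixture and 10 µL of protein at 0.1 to 1 mg/mL. After 30 minutes at 45 °C, I'll add 300 µL of 0.03 M phosphoric acid and read absorbance at 235 nm against a protein-free blank for the same pH. This also tests the lyase chemistry directly, which a photograph can't do.

Next I'll dialyze the protein into a phosphate-free buffer at or close to the peak. Being near the optimum is probably what helps, but phosphate might also tie up the calcium the enzyme needs. I don't have to settle that, since this buffer handles either case.

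I'll infiltrate at 0.3 to 0.5 mg/mL, with the same buffer alone across the midrib, on several plants. If that side collapses too, I can't credit the protein. Photographs at five hours, two days and seven days should catch both fast and slow damage, and each caption will name the buffer.

Could I save effort with transient expression? It wouldn't answer this question, because that fast-acting acidic enzyme looks mild when the leaf makes it.

I'll prepare the eight assay buffers before purifying anything, and I won't write "inactive on leaves" until the protein has been infiltrated near its own optimum.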